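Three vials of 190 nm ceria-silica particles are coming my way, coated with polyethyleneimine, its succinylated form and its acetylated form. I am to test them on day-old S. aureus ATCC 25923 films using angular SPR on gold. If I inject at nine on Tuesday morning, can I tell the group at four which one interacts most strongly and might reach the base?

The obvious move is to pick the largest angle increase at four o'clock. But that is only seven hours in, and the angle falls for about eight with all three coatings. I could wrongly announce that nothing penetrates.

What I need for the meeting is the reflectivity at the lowest point of the dip. It climbs with cationic particles while the angle is still dropping, and stays level with the other two.

I will confirm that the growth signals have levelled off before dosing, and reserve a fourth channel for medium alone. From full scans, with no rescaling of depth, I will extract minimum reflectivity and angle, subtract their nine o'clock values, and remove the control's changes to allow for growth.

A climb probably means particles are scattering or absorbing light near the gold, although rearrangement of the film could do it too. Claiming arrival that early would take calibrated imaging at 3–4 hours.

On Tuesday I will report any sustained climb as strong interaction, then leave the instrument running until Thursday morning to look for the angle rise that supports accumulation at the base.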